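# Choosing recipient mice for a screen of single gut isolates

When a trait transfers between mouse colonies with whole gut contents and you want to find the bacteria responsible, recipients that respond to the whole community can fail to respond to an active isolate. Screening only in germ-free or untreated other-vendor mice risks discarding real hits.

In C57BL/6 mice infected with Plasmodium yoelii, cecal contents from a susceptible colony make germ-free mice susceptible, but a human Bacteroides caccae isolate alone does not. Likewise, that colony's B. fragilis does not raise parasite burden in untreated resistant mice from another vendor. Yet each raises it in susceptible-colony mice made resistant with vancomycin.

The recipient is a likely reason for the difference, though not an established one, as dosing schedules also differ. The isolates probably need partner bacteria that survive or regrow in the treated colony. Alternatively, the antibiotic may simply open space, with germ-free mice failing for another reason, such as immature immunity.

Try add-back in the affected colony first, copying the whole procedure before varying its parts. Give vancomycin at 0.25 g/L in drinking water for two weeks, changed weekly. Stop it, then gavage 200 µL of one isolate daily for eight days before challenge. Prepare each day's dose from a 10 mL, 48-hour anaerobic culture resuspended in 1 mL of saline. Include untreated and antibiotic-only controls from that colony, and confirm that the trait stays suppressed in the latter. A hit can restore roughly the untreated level, but need not be the colony's natural driver.

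To settle whether the recipient matters, give one hit or saline to each recipient type side by side on the same schedule. Measure fecal load by strain-specific qPCR several days after the last dose. A low load only in nonresponders points to failed engraftment, while similar loads with different responses point to community or host context.

Add-back works for this malaria trait with vancomycin in Charles River mice. Don't assume that it carries over to other traits, colonies or antibiotics. Ampicillin and gentamicin each make these mice resistant but leave Bacteroides abundant, so check that your drug depletes the candidates.

Germ-free mice remain right for testing whole-community transfer or whether an isolate acts with no other microbes present. Untreated other-vendor mice are right for asking whether an isolate changes the trait in that intact community.

If your aim is to find isolates that can contribute to the trait, and an antibiotic abolishes it and depletes the candidates, start with treated mice from the affected colony, and don't discard an isolate solely because it fails elsewhere.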